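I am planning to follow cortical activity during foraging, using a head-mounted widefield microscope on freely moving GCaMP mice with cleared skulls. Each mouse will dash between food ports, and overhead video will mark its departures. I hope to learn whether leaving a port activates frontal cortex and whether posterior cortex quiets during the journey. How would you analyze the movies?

The usual approach is to average ΔF/F around departures and read it as activity, but this credits calcium with every optical change that accompanies running. In head-fixed mice with cleared skulls, even GFP brightens rapidly at running onset and then gradually darkens. That resembles the pattern you hope to find, so measure it in your freely moving animals.

Train two or three GFP-only mice on the same task, matching the expression pattern, skull preparation and microscope. Select journeys of similar speed and duration, and use identical processing for both groups. Plot frontal and posterior departure averages before and after your normal correction, examining the start and the remainder of the journey separately.

Use glass in both groups if your mount permits. In head-fixed mice it largely removes the quick brightening, while leaving the gradual darkening.

Where the corrected GCaMP change clearly exceeds the GFP change, attribute it to calcium. Where the two are similar, make no claim from the movies, and record firing with electrodes if that result is central to your project.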